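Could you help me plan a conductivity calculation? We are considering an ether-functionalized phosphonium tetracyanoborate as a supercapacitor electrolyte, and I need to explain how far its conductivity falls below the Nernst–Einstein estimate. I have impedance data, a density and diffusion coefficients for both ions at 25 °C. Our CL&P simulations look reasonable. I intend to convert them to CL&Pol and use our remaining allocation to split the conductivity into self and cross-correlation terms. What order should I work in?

Settle the anion charges first, because every term you want depends on them. If yours came from the usual CHELPG potential fit, adding Drude particles can make tetracyanoborate cluster and slow both ions by a factor of about four to seven. You could then mistake artificial clustering for real correlated motion. A reasonable CL&P run does not exclude this. Induced dipoles may magnify poorly fitted charges on buried atoms, although the cause is unproven.

1. Optimize the anion, load its wavefunction into Multiwfn, and request atomic dipole moment corrected Hirshfeld (ADCH) charges. These come from dividing up the electron density and compensating for atomic dipoles. Copy the corrected values.
2. Average the four carbons and the four nitrogens, and make the ion total exactly −1. Do not use reduced charges.
3. Put these values in the topology, then add Drudes. Each core plus its Drude must equal that atom's ADCH charge.
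4. Scale Lennard-Jones well depths between cations and anions only. Read the generated coefficients to be certain. Scaling like-ion pairs too can leave the liquid underdense and ten to twenty times too mobile.
5. Run a pilot long enough to reach diffusive motion. Compare its density and both diffusion coefficients with your measurements, and look for anion–anion radial distribution peaks that have grown at short range since CL&P.
6. If it is clustered and sluggish, repeat it with nothing altered except the anion charges. If it is underdense and fast, revisit step 4.
7. Once it passes, run production. Calculate σ_NE = e²(N₊D₊ + N₋D₋)/(Vk_BT), where N counts ions in volume V. Obtain the full conductivity from the collective charge displacement. Subtracting σ_NE leaves the cross terms.

This recipe has narrow support, covering phosphonium tetracyanoborates at 298 K, and concerns density and diffusion. Keep your impedance result as an independent test of the conductivity.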